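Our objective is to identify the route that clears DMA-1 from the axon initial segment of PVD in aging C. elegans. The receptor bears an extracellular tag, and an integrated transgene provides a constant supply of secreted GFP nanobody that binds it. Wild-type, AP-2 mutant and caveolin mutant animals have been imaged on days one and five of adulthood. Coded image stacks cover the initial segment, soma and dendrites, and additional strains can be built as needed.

Rationale. Brightness will not be equated with surface abundance. Without a washout, internalized nanobody can accumulate and dominate despite quenching and degradation. We model total signal as S(1 + kT), where S denotes surface fluorescence, k the internalization rate constant and T the effective internal lifetime. A complete block lowers the total unless S increases at least (1 + kT)-fold.

Source of signal. This analysis governs all others. At each age, we will compare summed punctate and diffuse green in wild type. Both pools will be photobleached in a directly tagged strain, where surface receptor should recover by diffusion and isolated vesicles poorly. AP-2 and RAB-7 overlap will help distinguish stationary surface clusters from late endosomes. Internal dominance has only been inferred, so we will estimate it ourselves.

Reporter validation. A cytoplasmic red tag will separate probable biosynthetic carriers, which lack green, from receptor that has reached the surface. Animals without the extracellular tag must lack neuronal green.

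Primary outcomes. Total green and puncta per micron will be reported separately by genotype, age and region. Given a mainly internal signal, a decrease in both will implicate the missing protein in uptake. Given a mainly surface signal, impaired uptake may instead increase brightness.

Acute perturbation. Temperature-sensitive dynamin animals and controls will receive the same shift, initially 32°C for 4 hours. Axonal and dendritic puncta will be counted separately, because the evidence is largely qualitative and responses may vary with region or conditions. Disappearance will support endocytic origin. Persistence will prompt verification of the block, followed by assessment with both colors, endosome markers and AP-2 loss.

Alternative explanations. For every dim genotype, we will examine red fluorescence for reduced expression or somatic retention and confirm continued nanobody secretion at both ages.

Receptor distribution. Accumulation in the initial segment will be judged using a direct endogenous tag, since overexpression can itself cause mislocalization.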